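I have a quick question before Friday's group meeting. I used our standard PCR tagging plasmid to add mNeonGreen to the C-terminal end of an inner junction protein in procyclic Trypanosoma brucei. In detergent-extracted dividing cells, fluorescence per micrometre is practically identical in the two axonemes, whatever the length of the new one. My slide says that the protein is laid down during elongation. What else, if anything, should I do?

Make an N-terminal mNeonGreen line that retains the gene's own 3′ untranslated region, and repeat your measurement. Your present construct could make a late protein load early yet localise correctly, perhaps because it removes that regulatory region or disrupts binding. Nobody knows how common this is. If the two axonemes match in the second line too, your conclusion is supported. If the old one is brighter, suspect late loading and confirm it with an antibody on untagged cells. For Friday, change the slide to "The fusion enters elongating axonemes, but native timing is unconfirmed."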